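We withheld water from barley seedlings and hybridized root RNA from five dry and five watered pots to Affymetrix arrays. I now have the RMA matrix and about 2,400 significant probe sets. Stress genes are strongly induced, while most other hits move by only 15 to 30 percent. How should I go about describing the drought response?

Check the baseline first. Strong one-way induction can leave RMA values skewed by intensity, potentially creating most of those small hits.

Graph dry-minus-watered log2 means against their average. If the cloud tilts or bows, select one set of 5,000 rank-stable probe sets across all ten arrays, pruning by rank variance over four rounds and re-ranking between rounds. For each array, fit lowess to this set's deviations from their trimmed means against intensity, then subtract the curve from every probe set. Confirm that the cloud flattens, test again, and describe that list.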